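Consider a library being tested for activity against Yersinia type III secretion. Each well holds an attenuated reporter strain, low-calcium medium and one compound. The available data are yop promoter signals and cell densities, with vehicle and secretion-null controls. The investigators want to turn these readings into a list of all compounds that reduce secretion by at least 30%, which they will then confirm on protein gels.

Let i be the fraction of secretion blocked. The promoter senses i through feedback, so its relative signal is R = f(i) + noise. Apparently, f stays near 1 until i reaches roughly 0.7. Hence f(0.4) ≈ f(0), and any cutoff on R passes a 40% inhibitor about as often as an inert compound. Confirming hits afterwards cannot restore compounds already rejected.

The first measurement on every compound must therefore vary with i across the desired range. Exported YopM–β-lactamase provides this when supernatant is incubated with nitrocefin and read at 490 nm. In the linear range and at equal cell density, absorbance is A = A_null + k(1 − i). Vehicle has i = 0, which gives k = A_vehicle − A_null. Rearranging yields:

i = 1 − (A − A_null)/(A_vehicle − A_null).

Collect this value for the full library, and advance reproducible values from about 0.3 upward, as noise allows, even when R ≈ 1. Toxicity and β-lactamase inhibition also reduce A, so exclude both before running gels.

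The shape of f is known only roughly. Estimate it by titrating strong and partial inhibitors and plotting R against secretion on gels.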